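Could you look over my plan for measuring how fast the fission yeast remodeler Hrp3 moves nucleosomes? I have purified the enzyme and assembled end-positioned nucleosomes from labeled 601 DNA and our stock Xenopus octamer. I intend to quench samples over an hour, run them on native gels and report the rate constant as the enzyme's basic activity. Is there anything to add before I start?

Assemble a small batch with all four fission yeast histones, because histone species can change the rate enormously. Budding yeast INO80 runs roughly 45 times faster with its own H2A, H2B and H3. Frog histones also conceal its nucleotide-driven shape change, although its response to flanking DNA looks normal. Frog H4 is acceptable for INO80, but neither that shortcut nor the size of the effect can be assumed for Hrp3. Time both of your substrates on identical DNA, with saturating enzyme in excess. If they disagree, report the matched rate as your reference.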